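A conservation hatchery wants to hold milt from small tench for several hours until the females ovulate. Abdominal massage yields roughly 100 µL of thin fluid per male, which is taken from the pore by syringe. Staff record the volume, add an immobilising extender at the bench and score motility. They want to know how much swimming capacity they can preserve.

Thin fluid at the pore suggests urine, which can activate sperm prematurely. Measured motility is then the original motility minus losses accumulated before dilution. Since urine is hard to exclude, shorten the exposure by drawing every drop straight into extender already in the syringe.

Measurement can wait because volumes add. With preload P and final reading F, milt volume is F − P. For four parts extender, preload four times the lowest expected yield, then add 4(F − P) − P.

This extrapolates from sole, so compare both collection methods within males, fresh and stored.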